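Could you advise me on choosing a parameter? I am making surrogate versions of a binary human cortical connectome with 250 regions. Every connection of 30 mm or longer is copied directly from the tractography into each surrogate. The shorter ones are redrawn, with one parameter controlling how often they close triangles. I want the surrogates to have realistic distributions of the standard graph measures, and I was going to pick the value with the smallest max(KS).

Your plan is sound. This score can flatter a model that has to place long edges itself, since errors there shift hubs while drawing little penalty. Your long edges are copied from the data, so they cannot be misplaced, and the local clustering you are tuning is something the score detects well.

At each parameter value, generate several surrogates. Compute the KS distances from the real network for degree, clustering, betweenness and edge length, and keep each surrogate's largest. Choose the value with the lowest mean.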